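A siderophore screen is meant to find the soil bacteria that release the most iron-binding compounds. Often every strain is fed succinate. But strains differ in their preferred carbon source, and one that produces abundantly on glucose may make almost nothing, and be discarded.

A binding assay can be similarly unfair. In ordinary calcium buffer, a chemically modified yeast polysaccharide gives a much weaker signal with an immune lectin than the natural form does. More calcium narrows the gap by helping only the modified form, for reasons still unsettled. The mechanisms needn't match for us to see that identical treatment can suit candidates unequally.

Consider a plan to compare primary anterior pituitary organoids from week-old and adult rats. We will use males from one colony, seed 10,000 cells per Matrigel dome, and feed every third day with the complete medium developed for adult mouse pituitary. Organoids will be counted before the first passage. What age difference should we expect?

Two developmental stages are sharing an inherited recipe, and whichever it fits worse will be undervalued. The medium stands where succinate and the calcium buffer stood, with the pups as the likely casualties. We might find little difference and wrongly infer equal capacity.

I suspect that direction because, in mice, this factor-rich medium suppresses neonatal organoid formation. Cutting its factors down to RSPO1, EGF, p38 inhibitor and cholera toxin greatly increases neonatal yield without measurably affecting adults. For rats, that remains a suspicion. To settle it, split at least three preparations per age between the complete and four-factor media. If rats behave like mice, pup counts should climb while adult counts stay level, and the reduced medium should become your main comparison. Otherwise, omit each factor in turn, keep those whose removal lowers yield, and test that combination at both ages.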